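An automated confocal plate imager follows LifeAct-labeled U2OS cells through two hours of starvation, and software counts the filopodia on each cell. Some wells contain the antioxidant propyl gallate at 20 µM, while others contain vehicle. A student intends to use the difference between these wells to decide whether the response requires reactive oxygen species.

**1. Why could this comparison mislead?**

Propyl gallate increases starvation-induced filopodia, probably by mimicking superoxide dismutase and supplying more extracellular H₂O₂, the signal itself. Absent inhibition therefore cannot establish independence from oxidants.

**2. Which wells should be added?**

Include starvation with 60 µg/mL catalase, both with and without propyl gallate, and complete medium with and without 0.2 mM H₂O₂.

**3. What would support H₂O₂ mediation?**

Catalase should suppress induction, and peroxide should reproduce it. Cancellation of the gallate enhancement by catalase adds support, although the dismutase mechanism remains unproven.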